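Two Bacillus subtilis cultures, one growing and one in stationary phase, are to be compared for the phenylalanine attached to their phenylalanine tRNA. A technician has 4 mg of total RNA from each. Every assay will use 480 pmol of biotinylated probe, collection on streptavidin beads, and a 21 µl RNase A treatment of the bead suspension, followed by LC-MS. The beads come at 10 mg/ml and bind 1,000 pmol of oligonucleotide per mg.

**Question 1. How much bead stock should each assay receive, and would twice as much be safer?**

Start with 1.25 × probe amount ÷ capacity. That gives 1.25 × 480 ÷ 1,000 = 0.6 mg, or 60 µl of stock. Twice as much is risky. Capture barely improves once all the probe can bind, while the larger pellet may leave less than half the signal from so small a digest. Inefficient digestion is suspected, although product could also be adsorbed or trapped. Correcting for liquid volume does not repair this loss.

**Question 2. How does the technician get from RNA to a comparable number?**

She incubates 250 µg of RNA with probe in 500 µl of 2× SSC (pH 4.8) at 50°C for an hour, then cools, captures and washes in the same buffer. She suspends the beads in 10 µl of buffer and adds 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. Ten minutes at room temperature are followed by quenching with 2.2 µl of 50% trichloroacetic acid.

After spinning, she withdraws a fixed aliquot, adds a fixed amount of internal standard, and measures the leftover liquid, because pellets retain varying amounts of wash. Her result is (combined 2′ and 3′ peak area ÷ standard area) × (total supernatant volume ÷ aliquot volume). Omitting RNase or substituting an unrelated probe should yield no product.

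**Question 3. What should she do about faint peaks before comparing the cultures?**

She should first raise the RNA, perhaps to 500 µg, without expecting a strictly proportional gain. More beads would make sense if capacity were well below the probe amount, which it is not. Because the best mass is poorly established, she should also run 0.3, 0.6 and 1.2 mg in triplicate with one preparation and choose the lowest that approaches maximum signal. Both cultures must then get identical bead and RNA amounts, or handling could masquerade as a charging difference.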